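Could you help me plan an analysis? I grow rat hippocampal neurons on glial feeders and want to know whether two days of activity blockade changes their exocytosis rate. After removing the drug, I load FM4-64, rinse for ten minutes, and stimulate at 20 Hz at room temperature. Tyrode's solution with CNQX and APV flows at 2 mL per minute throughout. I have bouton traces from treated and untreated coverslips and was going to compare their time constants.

Your boutons dim when a vesicle fuses and its dye escapes before the membrane is taken back. FM4-64 leaves membranes slowly, and your perfusion carries off only dissolved dye. If each fusion sheds half its label, exocytosis will look about half as fast as it is.

I would record again with about 1 mM Advasep-7, a β-cyclodextrin scavenger, added to your Tyrode's solution and blockers. Start it during the rinse and, crucially, leave it running through every train.

Not every lab finds the same effect, so verify it in both treatment groups. Compare FM4-64 with and without scavenger, then try rapidly dissociating FM2-10 with scavenger. If FM2-10 is faster still, improve clearance before going further.

Collect a few minutes of baseline, discarding runs that lose over about 1.5% per minute. Finish with 100 seconds at 20 Hz, subtract the remainder, and normalize to baseline. Calculate −(dF/dt)/F in 20-second windows, and compare time constants only if it stays steady. They will mainly reflect reserve vesicle recruitment. Keep your earlier traces out of that comparison.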